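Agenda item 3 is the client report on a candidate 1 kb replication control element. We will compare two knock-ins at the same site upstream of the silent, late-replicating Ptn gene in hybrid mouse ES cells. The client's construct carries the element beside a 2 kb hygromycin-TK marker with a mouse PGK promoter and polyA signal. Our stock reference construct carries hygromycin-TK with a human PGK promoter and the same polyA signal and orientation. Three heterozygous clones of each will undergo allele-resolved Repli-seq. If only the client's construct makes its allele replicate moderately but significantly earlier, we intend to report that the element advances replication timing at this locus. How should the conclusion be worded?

Attributing a timing shift to the element requires that the other differences between the two alleles be inert. The insertion site, marker coding sequence, polyA signal and orientation are shared. The constructs nevertheless differ in two functional parts, the candidate element and the promoter driving the marker.

Several possible objections carry little weight. Allele-resolved Repli-seq supplies an unmodified homologue in the same cells, which controls for sorting and culture differences. Strain-specific timing cancels provided the same parental allele is targeted, and three independent clones make a clonal accident unlikely. An extra kilobase is also unlikely to matter through length alone in a domain spanning hundreds of kilobases.

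The promoter difference cannot be dismissed in this way. Mouse and human PGK promoters differ in sequence and factor binding sites, and need not be equally active in mouse ES cells, especially within repressive chromatin. Transcription can advance replication timing, and a silent, late locus is where such an effect would show. A stronger mouse promoter could thus produce a moderate advance with no contribution from the element. Hygromycin resistance in both lines establishes only that each exceeds a survival threshold. Likewise, an unshifted reference shows only that the human PGK cassette is insufficient, and additional clones would simply reproduce the ambiguity.

Word the conclusion as follows: "The construct containing the candidate element and mouse PGK-driven marker moderately advanced replication at Ptn relative to a human PGK-driven reference. Because the promoter difference could account for this shift, the element's contribution is not established. Attribution requires comparison with the client's construct lacking only the element." The promoter effect is a credible risk, though unproven.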